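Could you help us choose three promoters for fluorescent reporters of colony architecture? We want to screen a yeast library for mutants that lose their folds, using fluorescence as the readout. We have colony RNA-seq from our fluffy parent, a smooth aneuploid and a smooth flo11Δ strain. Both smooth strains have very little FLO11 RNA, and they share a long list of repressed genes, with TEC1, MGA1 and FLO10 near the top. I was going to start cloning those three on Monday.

Hold the cloning until you know which promoters respond in a smooth colony that still expresses FLO11. So far, you know only that deleting FLO11 reproduces part of the aneuploid profile. That deletion represses all three of your choices, possibly through feedback, and your aneuploid is also short of FLO11. You could end up screening for reduced Flo11 while missing other smooth mutants.

First, make two independent cis3Δ isolates in the parent. Confirm on your screening medium that they lose their folds and keep most of their FLO11 transcript, as the evidence for this control is narrow. If they fail, try another structural gene.

Next, sequence them alongside your three existing strains and calculate fold changes against the parent, allowing for chromosome dosage. Shortlist only genes that move in the same direction, by similar amounts, in every smooth strain. Let the mutant with the smallest overall response set your expectations for signal size.

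Be prepared for few usable promoters, or none, because losing structure can leave bulk expression almost unchanged. In that case, screen by photographing the colonies.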